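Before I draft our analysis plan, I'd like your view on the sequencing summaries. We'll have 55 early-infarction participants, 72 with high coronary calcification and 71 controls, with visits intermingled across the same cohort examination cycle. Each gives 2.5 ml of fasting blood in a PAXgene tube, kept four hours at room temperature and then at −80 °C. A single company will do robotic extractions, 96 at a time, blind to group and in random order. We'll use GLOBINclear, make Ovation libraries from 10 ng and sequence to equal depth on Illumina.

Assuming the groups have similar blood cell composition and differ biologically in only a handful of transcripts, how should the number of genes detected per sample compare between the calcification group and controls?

PAXgene lyses blood cells and stabilizes their RNA at collection, so each library reflects the whole-blood mixture at the draw. GLOBINclear removes most of the globin message that would otherwise consume reads, and Ovation amplifies what remains. The number of genes detected then depends mainly on usable depth, library complexity, RNA quality and which cells were present.

Could amplifying from 10 ng lose rare transcripts? It will lose some, and that adds scatter near the detection threshold, but it would have to affect one group more to shift this comparison. Your input and depth are equal, visits are intermingled, and extractions are blind and randomized. The four hours at room temperature are also shared, and are within normal PAXgene handling. With similar cell composition, a handful of altered transcripts could move the count by only a handful, out of very roughly 12,000 to 16,000 genes, depending on your threshold.

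I would expect essentially the same number of genes detected per sample in the calcification group and controls, with broadly overlapping distributions.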